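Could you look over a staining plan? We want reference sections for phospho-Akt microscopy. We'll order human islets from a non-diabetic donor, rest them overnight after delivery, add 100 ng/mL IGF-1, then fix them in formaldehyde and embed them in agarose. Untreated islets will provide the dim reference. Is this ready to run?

You're relying on normal behaviour from recently processed cells, whose reactions to processing can suppress it. Blood vessel cells, for instance, probably silence plasmids by defending themselves against the delivered DNA. After isolation and shipping, your bright reference might stay dim, discrediting a good stain.

Human islets can resist IGF-1 and insulin without any diabetes, partly through mTOR/S6K1 feedback that handling may trigger. Other groups' findings vary, so check by blot before embedding. Run vehicle, IGF-1, MSDC-0160, and both for 90 minutes, trying this mTOR-lowering sensitizer at 10, 20 and 50 µM. If IGF-1 alone falls short, make your reference with the lowest combined dose that clearly raises Thr308 and Ser473 phosphorylation.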